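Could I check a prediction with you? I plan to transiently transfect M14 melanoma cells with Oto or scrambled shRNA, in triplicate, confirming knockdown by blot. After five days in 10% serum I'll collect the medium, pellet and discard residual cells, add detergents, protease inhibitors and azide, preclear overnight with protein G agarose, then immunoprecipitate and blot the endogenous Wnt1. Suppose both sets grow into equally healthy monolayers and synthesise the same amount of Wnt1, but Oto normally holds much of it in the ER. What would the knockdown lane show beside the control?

The obvious reading is a stronger Wnt1 band in the knockdown lane. Both cultures make the same amount, so loosening retention in the ER should let more reach the medium over five days.

What could undo that is leakage. If transfection or loss of Oto ruptured cells, their internal Wnt1 would spill out and look like secretion. To produce a false increase, though, the knockdown cultures would have to lyse appreciably more than the controls. Both get the same transfection, and you have them growing into equally healthy monolayers. A little shared cell death would, if anything, add more to the control lane, since those cells hold more Wnt1 inside. You also remove residual cells before adding detergent, so the processing won't release their contents into the sample.

So the first reading holds. Expect more Wnt1 from the knockdown medium, reflecting greater secretion, beside a fainter control band. The size of the increase will depend on how complete the knockdown is and how long it lasts.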